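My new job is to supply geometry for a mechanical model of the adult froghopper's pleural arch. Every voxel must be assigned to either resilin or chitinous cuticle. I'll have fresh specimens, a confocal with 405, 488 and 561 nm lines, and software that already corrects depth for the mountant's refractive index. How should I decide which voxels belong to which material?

Distorted depth would worry most people, but the software handles that. The harder part is telling neighbours apart by light, when I can't assume that only my target shines. Any native glow in the same band will be read as target. In gels of silk and tissue matrix, the matrix fluoresces where crosslinks are measured, and its fading makes crosslinking look weaker.

If I relied on resilin's famous blue fluorescence, the cuticle would intrude, because it is also blue at 405 nm. I'd label stiff material as rubber and probably build too soft a spring.

Autofluorescence won't divide this arch reliably, so I need the stain known to work here. I'll use Acridine Orange overnight, at 0.01 mg/ml in PBS with 1% Triton X-100. Resilin will come from 488 nm excitation and 520–580 nm emission, with the detector offset set against an unstained arch. Whatever else fluoresces at 410–465 nm under 405 nm goes into the model as cuticle.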